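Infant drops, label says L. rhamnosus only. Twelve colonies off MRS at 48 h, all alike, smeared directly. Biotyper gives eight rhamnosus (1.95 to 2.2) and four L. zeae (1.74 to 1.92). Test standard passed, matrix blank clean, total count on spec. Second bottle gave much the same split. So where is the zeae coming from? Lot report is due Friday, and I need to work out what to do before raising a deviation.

The zeae is most likely your rhamnosus being misnamed. They are close relatives with similar spectra, and scores of 1.74 to 1.92 only support the genus. Direct smears can do this on the stock library, particularly 3.1.66, despite its many rhamnosus entries.

Restreak those four and two good colonies today, and book rhamnosus-specific PCR with primers that exclude zeae and casei. At 24 to 48 hours, run full ethanol and formic acid tube extractions in duplicate, alongside a known rhamnosus. A positive PCR supports the label, and rhamnosus at 2.0 or above, clearly ahead of zeae, confirms it. Extract any leftover growth now for an earlier answer.

Use pheS sequencing as backup, since 16S can support rhamnosus but separates casei from zeae poorly. Keep the original results and document the retest, checking first whether your SOP requires a laboratory investigation. If another species is confirmed or identity remains unresolved on Friday, hold the lot, report identity as pending and raise the deviation.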